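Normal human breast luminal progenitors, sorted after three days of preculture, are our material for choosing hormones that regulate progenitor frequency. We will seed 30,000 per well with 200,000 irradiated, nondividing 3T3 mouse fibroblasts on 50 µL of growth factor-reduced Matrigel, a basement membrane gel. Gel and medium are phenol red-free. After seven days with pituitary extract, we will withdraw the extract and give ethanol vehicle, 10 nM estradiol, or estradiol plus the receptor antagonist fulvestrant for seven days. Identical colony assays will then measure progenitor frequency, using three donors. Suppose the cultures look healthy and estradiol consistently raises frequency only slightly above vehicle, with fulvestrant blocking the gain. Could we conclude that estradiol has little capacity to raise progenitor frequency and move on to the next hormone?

A small gain over vehicle means little capacity only if the vehicle cultures had room to rise. So what is still stimulating them once the pituitary extract is gone?

Could it be background estrogen? Phenol red is excluded, and 10 nM estradiol should nearly saturate the receptor. If leftover estrogen were driving the baseline, fulvestrant should push frequency below vehicle, so the design already offers a check on that.

What about the gel and lingering extract? Growth factor-reduced Matrigel still contains some growth factors, and it may retain a little extract. However, 50 µL is a finite reservoir that decays and is diluted by feeding. I doubt it would dominate the second week.

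The fibroblasts are different because they can replenish what they supply. Irradiation stops division, but the cells go on secreting growth factors and matrix, which is why they work as feeders. At 200,000 to 30,000, they initially outnumber the progenitors almost seven to one. Even at a third of their normal output, they would equal about two active fibroblasts per progenitor. That support continues after extract withdrawal. Estradiol acts in breast epithelium largely through local growth signals, so feeders could already be supplying much of what it would induce.

Wouldn't identical wells and colony assays cancel this out? Only if the effects add. If, for illustration, frequency tops out at 30% and feeders hold it at 25%, even a powerful hormone can give only a 1.2-fold gain. The cultures would look healthy, fulvestrant would block the gain, and all three donors could agree because they share the same ceiling.

I would not drop estradiol on this result. It would show a receptor-dependent effect, but masking by feeders is a substantial risk, though results differ between labs and I cannot be sure it occurs. First repeat the three treatments with and without fibroblasts during the Matrigel culture, keeping the colony assay unchanged. If the gain stays small in viable cultures with a lower baseline, move on.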